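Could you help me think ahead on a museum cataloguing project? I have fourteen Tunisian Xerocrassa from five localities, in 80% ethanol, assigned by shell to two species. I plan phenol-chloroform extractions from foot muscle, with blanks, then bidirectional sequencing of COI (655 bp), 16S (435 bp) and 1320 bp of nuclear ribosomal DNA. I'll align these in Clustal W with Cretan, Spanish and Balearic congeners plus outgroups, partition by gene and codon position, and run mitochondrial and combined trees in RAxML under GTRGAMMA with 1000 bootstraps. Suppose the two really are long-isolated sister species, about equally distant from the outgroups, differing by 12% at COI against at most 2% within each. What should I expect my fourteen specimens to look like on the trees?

Let's start with what this workflow relies on: clean orthologous sequences, alignable sites, and enough change to mark branches without erasing their history. Standard substitution models suit animal genes with moderate divergence and similar base composition, so we should ask whether these snails qualify.

Land snail mitochondria can evolve quickly, and we might worry that the branching will reflect the tree-building method. But 12% of 655 bases is about 79 differences between species, against at most 13 within either. Saturation or unequal rates would have to overwhelm that sixfold gap. With similar distances to the outgroups, we have little reason to expect long-branch attraction, and any reasonable method should recover the same split.

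We might also worry about Clustal W misaligning variable 16S loops or ribosomal spacers. That mainly affects comparisons with distant taxa. Among close relatives, a few ambiguous columns are unlikely to outweigh COI, whose reading frame anchors its alignment.

So we should expect the fourteen specimens to form two reciprocally monophyletic sister clades on both trees, matching the shell assignments if those are correct. Each should be a shallow cluster on a much longer stem, probably with bootstrap support of roughly 95–100%. Specimens may group by locality within each species, but those short branches will often be poorly supported. The nuclear sequence will probably differ much less, so the combined tree should largely echo the mitochondrial one. Support for the sister relationship itself, and for links to the other congeners, may be lower because it depends on the lengths of those deeper branches.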